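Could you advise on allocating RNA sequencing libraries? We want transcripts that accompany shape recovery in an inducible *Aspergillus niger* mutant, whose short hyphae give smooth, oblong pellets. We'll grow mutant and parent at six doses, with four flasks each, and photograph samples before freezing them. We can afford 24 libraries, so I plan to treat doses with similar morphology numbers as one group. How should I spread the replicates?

Your allocation depends on equal scores meaning equal states. That can fail for any quantity assembled from parts, because a gain in one can erase a loss in another. Seedlings transferred to the inhibitor fluridone, for instance, make extra branches on old root and fewer on new root, so their total can match that of untreated plants.

Your counterparts of those zones are aspect ratio and solidity, whose ratio largely sets morphology number. If they decline in proportion, you will group recovering cultures with unrescued ones, and the transcripts you want will look like noise among replicates.

This is a real possibility during rescue: scattered patches of normal hyphae fray the outline as the pellet becomes rounder, keeping morphology number flat. So postpone the allocation until you have plotted each measurement against dose, with intervals across flasks. Order the doses by their differences from the matched parent in diameter, aspect ratio and pelleted percentage. Where solidity worsens, check under the microscope whether the cause is outgrowth or injury. Then pick the least, middling and best rescued doses, and sequence all four flasks of both strains at each.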